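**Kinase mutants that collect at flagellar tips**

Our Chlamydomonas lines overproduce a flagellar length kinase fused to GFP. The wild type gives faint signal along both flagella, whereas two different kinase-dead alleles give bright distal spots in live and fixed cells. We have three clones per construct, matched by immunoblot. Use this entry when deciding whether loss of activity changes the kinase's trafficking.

A fusion's location depends on tag and mutation together. Weak GFP self-association could retain a dead kinase at tips where the active kinase never becomes concentrated. All our alleles and clones share that risk, although nobody knows how often it matters.

1. Check whether our GFP is monomeric, and **remake both wild type and mutant with mCherry**, an unrelated monomer. Preserve promoter, linker and fusion position so that only the tag changes.
2. Match expression across the four constructs and verify that wild-type mCherry kinase still regulates length, because an inactive reference would mislead.
3. Trace intensity from base to tip and compute (tip − background)/(shaft − background) from means. One indicates no enrichment. Judge differences against clone variation under each tag.
4. Record an intraflagellar transport marker in another color, with kymographs, to detect machinery pileups and co-movement.
5. Pursue trafficking only if the spots survive retagging. Otherwise, log a likely artifact.
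6. Settle conflicts by staining untagged mutant, ideally at native levels, because mCherry can mislocalize too.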